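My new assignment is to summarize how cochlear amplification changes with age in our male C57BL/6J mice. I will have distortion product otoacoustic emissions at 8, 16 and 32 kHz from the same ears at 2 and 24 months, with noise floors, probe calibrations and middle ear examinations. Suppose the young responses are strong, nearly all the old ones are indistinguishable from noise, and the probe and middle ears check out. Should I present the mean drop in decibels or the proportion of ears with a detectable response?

These data arise when two tones drive the cochlea and active outer hair cells generate distortion that travels back through the middle ear to a microphone. The reading sums activity over a stretch of cochlea. Once the emission becomes too faint, the instrument still returns a number, but that number reflects noise.

I would need to be careful if the amplitudes had held steady and I wanted to say that the cells had survived. In mice that hear well while slowly losing apical outer hair cells, nearly youthful emissions can conceal extensive loss. But in my case the emissions are gone, as expected for aging C57BL/6J males, and my question is about amplification. A large fall with a sound probe and middle ear is good evidence that amplification is impaired. I can take the ordinary reading and work from the recordings.

The noise floor settles the choice of summary. A mean drop would treat noise values as measured emissions, so the proportion is the better option.

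1. I will confirm that both sessions used the same stimulus levels and that each ear passed its checks.
2. I will compare noise floors between ages, so that a noisier session cannot pass for a lost response.
3. I will fix one detection rule for all recordings, such as an amplitude at least 6 dB above the noise floor.
4. I will use one ear per mouse and classify it at each frequency and age.
5. I will calculate 100 × ears with a response / ears tested, with a binomial confidence interval.
6. I will plot the individual amplitudes beside the noise floors to show how far the young responses stood above them.

I will present the proportions and conclude that emissions were largely lost and amplification was impaired under these conditions, making no claim about cell death.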